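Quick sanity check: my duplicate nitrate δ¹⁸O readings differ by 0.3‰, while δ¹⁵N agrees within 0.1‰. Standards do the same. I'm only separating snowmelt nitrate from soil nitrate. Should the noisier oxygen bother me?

No, 0.3‰ is normal for nitrate δ¹⁸O, which is routinely noisier than δ¹⁵N, and your standards show that it's ordinary analytical scatter. Atmospheric nitrate in snow is typically +60 to +90‰, against roughly −5 to +15‰ for soil nitrate, so your noise shifts the source fractions by only about half a percentage point.

Variation in the end members matters far more, so measure both locally if you can. Make sure your calibration includes a high standard such as USGS35, and carry on.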